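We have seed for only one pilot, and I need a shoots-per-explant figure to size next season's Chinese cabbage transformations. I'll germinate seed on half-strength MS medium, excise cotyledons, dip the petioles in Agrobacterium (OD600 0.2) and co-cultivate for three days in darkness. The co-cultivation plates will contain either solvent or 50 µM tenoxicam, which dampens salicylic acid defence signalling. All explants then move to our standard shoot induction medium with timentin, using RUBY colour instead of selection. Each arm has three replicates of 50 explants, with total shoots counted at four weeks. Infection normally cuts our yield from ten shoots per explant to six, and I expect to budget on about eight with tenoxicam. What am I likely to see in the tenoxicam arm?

Let's start with what you're counting. With no selection, total shoots tells you how much of the cut petiole survives and regenerates, whether or not it took up T-DNA. Getting eight means tenoxicam has to recover half of the four shoots lost to infection, while costing nothing itself.

That could happen if the loss comes mainly from the plant's own salicylic acid response. But ten falling to six doesn't tell us that. Bacterial damage, or browning driven by ethylene and oxidative stress, would give the same drop, and tenoxicam needn't relieve either.

And that defence is also restraining the bacteria. You'd be weakening it for three days at the very wound that has to make the shoots. OD 0.2 is a modest inoculum, but it has time to multiply, and timentin only arrives afterwards, so it can't undo that damage. Then there's the drug itself. I can't assume 50 µM is harmless to cells just starting to divide, and your solvent arm won't separate toxicity from heavier infection. So there is one plausible route upwards and two downwards, and nothing you've measured rules those two out.

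Could it be helping without the count showing it? Yes, because T-DNA delivery could improve while regeneration falls. Fewer shoots might include more transformants, and a rise might consist entirely of untransformed ones. RUBY helps you there, although weak expressers can stay green and red callus isn't a red shoot.

Would you even resolve six against eight? Perhaps, but that depends on variation among your three replicates, so a small rise may be unconvincing.

My expectation, then, is about six shoots per explant or fewer, possibly with more browning at the petioles. A rescue is possible, but I wouldn't budget on eight. Run the two arms, and at four weeks count red shoots alongside the total, noting how many explants produce at least one. Then size next season on independent red shoots per starting explant, using the solvent figure unless tenoxicam clearly beats it.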